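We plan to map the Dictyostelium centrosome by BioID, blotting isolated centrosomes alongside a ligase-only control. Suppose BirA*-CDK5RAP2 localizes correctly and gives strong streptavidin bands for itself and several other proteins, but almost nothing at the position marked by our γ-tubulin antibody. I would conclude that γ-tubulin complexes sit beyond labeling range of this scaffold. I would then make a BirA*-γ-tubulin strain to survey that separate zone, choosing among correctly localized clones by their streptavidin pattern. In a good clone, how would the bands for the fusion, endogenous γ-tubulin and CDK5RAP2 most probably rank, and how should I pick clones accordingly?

A streptavidin band requires a protein to come near the ligase, offer accessible lysines, survive centrosome isolation and transfer to the membrane. The antibody signal shows that γ-tubulin survives isolation and transfers. The other strong bands show that the ligase and biotin supply work. That leaves distance or poor ability to accept the label.

Distance is possible, since CDK5RAP2 is long and the ligase occupies one end. However, proteins of this family recruit γ-tubulin complexes, which makes a separate zone a doubtful first explanation. γ-Tubulin is compact and packed against partner proteins and neighbouring subunits, so it may expose few usable lysines. A long coiled-coil scaffold offers many. A blank γ-tubulin position also says nothing about the other subunits of its complex, which could be among the labelled bands.

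If γ-tubulin is a poor acceptor, attaching the ligase to it will not cure that. Endogenous γ-tubulin should stay faint even beside the fusion. The fusion can gain some label on its BirA* portion, but may still look unimpressive. Reactive biotin would meanwhile reach nearby CDK5RAP2 and label it at multiple sites. Choosing clones for a dominant fusion band could therefore favour overexpression and reject those working properly.

The most probable ranking is CDK5RAP2 strongest, the fusion weaker, and endogenous γ-tubulin faint or undetectable. Confidence is higher in the last position than in the order of the first two. Among correctly localized clones, the best choices are those with clear labelling at the CDK5RAP2 position above the ligase-only control, with modest expression of intact fusion confirmed by the γ-tubulin antibody. Weak self-labelling should not disqualify a clone, and the original missing band should not be read as evidence of a separate zone.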